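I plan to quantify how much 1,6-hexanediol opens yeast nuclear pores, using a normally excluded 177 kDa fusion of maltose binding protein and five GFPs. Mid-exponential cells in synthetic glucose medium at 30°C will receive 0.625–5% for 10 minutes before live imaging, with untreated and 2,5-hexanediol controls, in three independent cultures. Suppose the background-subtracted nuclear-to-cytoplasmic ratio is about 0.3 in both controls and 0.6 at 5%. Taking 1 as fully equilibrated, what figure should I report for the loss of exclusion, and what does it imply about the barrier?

Your baseline of 0.3 probably reflects mostly cytoplasmic light blurred into the small yeast nucleus, so the change should be scaled to the remaining range of 0.7. That correction holds provided the optics and nuclear size stay similar.

One possible worry is that hexanediol depletes ATP and stops active transport. However, your reporter has no transport signal and is excluded by size, so losing the Ran gradient would not itself admit it. Energy loss would have to break the passive barrier within ten minutes, which is unlikely. The unchanged 2,5-hexanediol control also argues against general solvent stress. Envelope damage is another possibility at 5%, but rupture should give individual nuclei near 1, so a fairly uniform shift to 0.6 would argue against it.

Report (0.6 − 0.3)/(1 − 0.3), or about a 43% loss of exclusion after ten minutes at 5%, alongside the raw ratios. This indicates that the barrier has become substantially leaky to a 177 kDa protein, consistent with disrupted FG-nucleoporin interactions. It does not mean that 43% of pores are open or that permeability rose by 43%, because the reporter may still be entering. A permeability figure would require a time course.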